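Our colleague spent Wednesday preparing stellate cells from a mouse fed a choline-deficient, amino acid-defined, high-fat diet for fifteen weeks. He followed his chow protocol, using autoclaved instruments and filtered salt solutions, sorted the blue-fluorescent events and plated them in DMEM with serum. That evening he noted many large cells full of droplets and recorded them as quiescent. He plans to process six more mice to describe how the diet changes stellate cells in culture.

He should revise the protocol before using another mouse. Sterile equipment excludes outside organisms, but these livers probably already harbor gut bacteria, and contamination can recur with every preparation. Wednesday's plate needs daily inspection.

Next time, only the EGTA perfusate should lack antibiotics. Digestion, wash, gradient, staining and sorting solutions should each contain 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin, with antibiotics continued after plating. These are working doses, untested for their effects on week-long cultures. He should try one animal with a matching chow preparation and a cell-free buffer well. Bacteria appearing only in the diet culture would point to the liver.

The label "quiescent" is also premature. Droplets can be abundant in this fibrosis, within hypertrophied cells that fluoresce green, whereas quiescent cells fluoresce only blue. He should define a green gate against chow and sort these fragile cells through a 100 µm nozzle at 25 psi, favoring medium side scatter. Their stellate identity is likely but needs desmin, CD45 and F4/80 co-staining.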